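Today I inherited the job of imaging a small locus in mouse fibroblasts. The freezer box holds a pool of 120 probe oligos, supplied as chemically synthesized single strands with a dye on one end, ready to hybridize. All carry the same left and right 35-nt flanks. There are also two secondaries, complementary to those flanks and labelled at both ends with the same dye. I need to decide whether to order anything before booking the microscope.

I will start by counting the sites that a secondary could bind. If this were a PCR product, each oligo would come with its opposite strand, and both would hybridize. I would then have four kinds of flank to cover and would add the reverse complements of my two secondaries, denaturing all four with the probe.

These oligos, however, were synthesized as single strands and go straight onto the slide. Only two kinds of flank exist, and I have a secondary for each. That allows 1 + 2 × 2 = 5 dyes per probe, which is the most this design can carry. Extra complements would find nothing to bind except the secondaries I need.

So I have nothing to order. I will hybridize the pool with the existing pair, wash normally and include a slide without primary probe to see the background. If the spots are weak, I will titrate the amounts and check slide denaturation. I can book the microscope for the day after hybridization.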